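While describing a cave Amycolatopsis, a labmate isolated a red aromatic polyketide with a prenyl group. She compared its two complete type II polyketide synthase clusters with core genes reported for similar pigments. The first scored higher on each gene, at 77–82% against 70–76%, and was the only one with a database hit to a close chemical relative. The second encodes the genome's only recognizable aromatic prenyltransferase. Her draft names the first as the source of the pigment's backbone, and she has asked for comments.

The draft should propose the second cluster as the source of the whole pigment. It pairs a complete minimal synthase with the enzyme expected for the distinctive prenyl group. Conserved core genes chiefly record kinship, so neither uniformly higher moderate scores nor the hit to a chemical relative secures the backbone for the first cluster. Propose cooperation only if a function is missing or experiments require it. This clue has limited support, with mixed results between labs. Test it by disrupting the second cluster's ketosynthase and checking for pigment loss and recovery after complementation.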